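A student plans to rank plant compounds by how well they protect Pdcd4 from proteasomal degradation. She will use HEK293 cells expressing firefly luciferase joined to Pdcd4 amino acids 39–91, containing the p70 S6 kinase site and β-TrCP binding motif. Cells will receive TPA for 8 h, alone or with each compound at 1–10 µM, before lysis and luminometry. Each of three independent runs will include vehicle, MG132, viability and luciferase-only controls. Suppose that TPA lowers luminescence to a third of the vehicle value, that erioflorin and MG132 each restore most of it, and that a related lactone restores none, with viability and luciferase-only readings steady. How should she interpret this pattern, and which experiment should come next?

If this ranking later proved wrong, the step your controls could not see would be the jump from reporter to native protein. Residues 39–91 lack Pdcd4's folded domains and their binding partners, so the fusion could behave differently. To mislead you, though, erioflorin would have to protect it by a route that applies to neither luciferase alone nor full-length Pdcd4. That is unlikely. The fragment carries the phosphorylation site and ligase-binding motif that drive native turnover, and its loss with TPA and rescue by MG132 show the expected behaviour. Steady luciferase-only and viability readings also argue against promoter effects, enzyme stabilization and toxicity.

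I would therefore read erioflorin as protecting against TPA-induced Pdcd4 degradation, and the related lactone as inactive at 1–10 µM under these conditions. The assay does not tell you where erioflorin acts. Next, blot endogenous Pdcd4 after the same treatments, ideally with a cycloheximide chase, where I expect erioflorin to slow its loss. Probe the same lysates for phospho-S6 and total ubiquitin conjugates to check for upstream kinase or general proteasome inhibition. If neither appears, test Pdcd4 binding to β-TrCP by co-immunoprecipitation, with MG132 in every arm.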